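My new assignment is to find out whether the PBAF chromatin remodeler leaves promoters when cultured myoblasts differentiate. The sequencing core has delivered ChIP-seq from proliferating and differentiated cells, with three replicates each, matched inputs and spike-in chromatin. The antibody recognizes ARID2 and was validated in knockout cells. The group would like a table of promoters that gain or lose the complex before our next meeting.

Most people would start with a standard differential binding analysis and read the antibody's signal as occupancy of the complex. Before doing the same, I should ask whether this subunit also belongs to other complexes.

If it did, the sign could mislead me. MPP8, for instance, can increase at TRIM28-bound repeats while HUSH is being lost, so HUSH has to be followed through TASOR. The equivalent risk here would be a pull-down of BRG1, which serves in canonical BAF and noncanonical BAF as well as PBAF. I would then need a PBAF-specific subunit in both cell states.

The core used ARID2, however, which is specific to PBAF, and it was measured in both states. Other BAF complexes sharing a promoter will not add to that signal.

The ordinary analysis is therefore right. I will build a common peak set, count reads at promoter peaks, normalize to the spike-in and estimate log2(differentiated/proliferating) across replicates. After controlling the false discovery rate, I will tabulate the changes as PBAF gains and losses.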